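How can a working enzyme appear to do nothing? Some build chains from two alternating pieces, one of which hastens passage through an analytical column while the other delays it. Short products can therefore leave alongside the starting material, and the whole peak is labelled unchanged. A dense gel, which sorts them differently, reveals the growth. Any single measurement can merge things in this way.

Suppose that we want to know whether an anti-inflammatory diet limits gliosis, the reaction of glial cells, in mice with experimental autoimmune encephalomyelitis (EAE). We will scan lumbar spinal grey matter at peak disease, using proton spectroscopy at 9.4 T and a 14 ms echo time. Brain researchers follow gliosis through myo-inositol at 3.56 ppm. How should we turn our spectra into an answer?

Once again, a peak is to be labelled by where it appears, and unexpected contributors will inherit that label. Myo-inositol is the expected substance, like the starting chain, while glycine hides in the same peak. A diet that lowered glycine could thus be credited with calming glia. Nothing cancels here, since the frequencies simply lie close, and the second property we need is how each signal behaves as echo time lengthens.

Measurements in lumbar cord indicate that glycine dominates this peak, so its rise in EAE is probably glycine and does not demonstrate gliosis. Give the fitting software model spectra for both compounds from the start. Check the assignment with test solutions and a few scans near 30 ms, where myo-inositol is suppressed while glycine remains detectable. Myo-inositol may be too uncertain to report, so judge the diet's effect on gliosis by staining astrocytes and microglia.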